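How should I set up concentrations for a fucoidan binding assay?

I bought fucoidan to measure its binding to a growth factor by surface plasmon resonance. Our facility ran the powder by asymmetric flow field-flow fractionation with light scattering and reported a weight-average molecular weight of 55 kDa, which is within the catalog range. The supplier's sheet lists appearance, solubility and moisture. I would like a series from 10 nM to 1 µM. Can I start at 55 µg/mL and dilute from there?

A light-scattering molecular weight says nothing about which substance scattered the light. In your instrument, small molecules escape through the membrane, so the result could even describe a tiny fraction of what you weighed. A powder sold as fucoidan can give a believable size while containing no detectable fucoidan. Confirm fucose and sulfate in this lot, as received, before making the series.

1. Record an infrared spectrum. A missing sulfate band at 1210–1260 cm⁻¹ is a strong warning. Absorption near 1620 cm⁻¹ suggests uronic acids. The carbohydrate bands at 1000–1100 cm⁻¹ prove little, since mannitol has them too.

2. Hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. Include an unhydrolyzed aliquot to reveal free sugars. Fucose should be a major component per gram of powder, because its share of detected sugars is not mass purity. Mannuronic and guluronic acids indicate alginate.

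3. Measure carbon and sulfur by combustion, using plasma emission spectrometry for trace sulfur. Sulfates per sugar are about 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate. There is no validated cutoff, but a value near zero means essentially no sulfation.

4. Check that all three results agree, ideally beside a verified fucoidan. Replace the lot if fucose or sulfate is missing, since dialysis cannot recover an absent polymer. If other components dominate, call it a mixture.

5. Use the 55 kDa only once identity is confirmed. Until then, report "sold as fucoidan, identity unverified," with the lot number and µg/mL, and give no molarity or molar binding constant.

If you lack the instruments, outsource the tests or obtain composition data for this exact lot. Passing does not guarantee binding.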